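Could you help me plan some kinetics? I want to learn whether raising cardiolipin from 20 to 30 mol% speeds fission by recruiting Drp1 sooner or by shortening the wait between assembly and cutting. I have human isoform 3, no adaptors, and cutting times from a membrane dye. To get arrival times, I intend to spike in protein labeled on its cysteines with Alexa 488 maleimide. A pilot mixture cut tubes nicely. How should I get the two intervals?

Both intervals depend on fluorescence appearing when a working scaffold forms, and your pilot cannot establish that, because the unlabeled protein may be doing the work. Alexa 488 maleimide, used at tenfold excess for one hour at room temperature, leaves almost no lipid-stimulated GTPase activity and can prevent binding. Scaffolds could show up late or never, distorting both intervals.

First, make other candidates and examine them for insolubility and aggregation. Try monomeric EGFP at each end, allowing that either may cost more than half the activity. BODIPY-FL iodoacetamide is another choice that can keep stimulation, although basal activity rises, perhaps from aggregation, and severing with it is unproven. Experience varies between labs, so check these in your hands.

Second, and above all, measure each probe by itself, including your current one, next to wild type. Use 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Track phosphate with malachite green, with and without 100 µM lipid as 100 nm liposomes of 25:75 cardiolipin:DOPC. Stimulation equals the liposome rate divided by the basal rate. Discard anything near one, and compare the absolute rates too.

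Third, confirm that the probe alone stays on tubes after ten minutes of incubation and a wash.

Fourth, image a successful probe in that buffer with 1 mM GTP at 25 °C, starting at 25 mol% cardiolipin. Using 0.5 µM each of C-terminal fusion and unlabeled Drp1 can work, though it is not a proven optimum.

Fifth, use your membrane dye to compare the fraction cut with unlabeled Drp1 at matched radii, and use less probe if it falls. Rule out the template first: fission needs about 20 mol% cardiolipin, so your lowest condition is borderline, and it weakens above a 200 nm radius and stops above 250 nm.

Then time addition to appearance, and appearance to scission, at each composition.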